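A Toxoplasma parasite can glide poorly before anyone triggers the destruction of its tagged kinase. The fluorescent degradation tag has already done the harm, probably through its bulk. Removing the kinase then changes gliding no further, and a protein that matters looks dispensable.

Or consider a mutant kinase that piles up at ciliary tips when fused to green fluorescent protein. With another tag the pile disappears, possibly because the green one sticks to itself. Every independent clone repeats the misleading pattern. In both cases the comparison looks controlled, because both sides carry the tag, yet the tag shapes the answer.

That brings me to your plan.

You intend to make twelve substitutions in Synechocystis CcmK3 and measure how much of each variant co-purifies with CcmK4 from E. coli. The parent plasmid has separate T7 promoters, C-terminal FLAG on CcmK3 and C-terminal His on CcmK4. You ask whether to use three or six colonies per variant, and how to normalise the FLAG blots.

Your variants will also share one modification, so whatever it costs is built into every measurement. Your parent corresponds to the sluggish parasite, and your colonies to the agreeing clones. Starting from a faint band, you would have little room to see a decrease, and could call important residues unimportant.

Your tags are already short, so the remedy here is position. C-terminally tagged CcmK4 is probably proteolysed, and its recovery drops when CcmK3 is present. Same-end tagging also weakens the partner band, although the evidence is qualitative and the reason unknown.

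Before making any substitutions, rebuild the parent with N-terminal His on CcmK4, keeping C-terminal FLAG on CcmK3. Run it beside a mixture made by co-expressing His- and FLAG-tagged CcmK4. Once you have intact bait and a clear partner band, let that parent's variability decide the colony number, and express each FLAG signal relative to recovered bait.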